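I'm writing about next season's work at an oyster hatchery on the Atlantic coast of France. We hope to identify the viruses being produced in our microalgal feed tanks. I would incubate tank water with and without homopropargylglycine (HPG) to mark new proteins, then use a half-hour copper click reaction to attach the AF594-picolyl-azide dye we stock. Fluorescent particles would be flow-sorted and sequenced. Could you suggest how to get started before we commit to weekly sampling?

Spend your first batch on choosing between a half-hour and a six-hour reaction. With AF647 dye in Pacific coastal seawater, half an hour can leave new viruses inseparable from noise. Six hours lifts their signal, reduces background and still permits sequencing. You have different water and a different dye, so I can't promise that gain, but the same shortfall would make an infected tank look quiet. Nor would I lengthen every run automatically, since half an hour serves for Mediterranean coastal water.

Prepare four tubes, with marked and unmarked concentrate at each duration. Give them the same fresh, argon-bubbled reagents, and keep them closed and dark at room temperature. Wash and measure them identically. For each duration, count the particles above its unmarked control and see how cleanly they stand apart.

If nothing stands apart, look into HPG uptake by the cells, stale reagents and incomplete dye washout. If half an hour does as well or better, retain it. If six hours does better, make sure a small sort produces viral sequences, then build six hours into the weekly routine.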